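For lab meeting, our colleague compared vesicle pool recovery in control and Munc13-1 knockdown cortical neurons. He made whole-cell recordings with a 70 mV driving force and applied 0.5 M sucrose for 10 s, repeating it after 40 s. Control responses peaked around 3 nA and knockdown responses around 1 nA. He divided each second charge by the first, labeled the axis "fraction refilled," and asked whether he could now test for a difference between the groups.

The unequal currents make that test unsafe for now. Sucrose can drive access resistance up between pulses, and larger currents then lose more driving force. Suppose uncompensated resistance went from 7 to 14 MΩ in both groups. Despite complete refilling, circuit theory predicts peak ratios near 0.77 in controls and 0.91 in knockdowns, although charge usually changes less. Support for a twofold rise is slim, so he needs his own values.

He should record with a 5 mV hyperpolarization about 100 ms before each application, taking resistance as 5 mV over the peak capacitive current. He should compensate where stable, fix exclusion limits beforehand, and tabulate both resistances and their ratio by group.

To see whether any difference survives, he should rescale every current magnitude I to I/(1 − I × R/V), with R the uncompensated resistance and V 70 mV, before removing the plateau and integrating. This is only a sensitivity check, since it ignores dendritic clamp errors. The axis should read "relative recovery of sucrose-evoked charge at 40 s."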